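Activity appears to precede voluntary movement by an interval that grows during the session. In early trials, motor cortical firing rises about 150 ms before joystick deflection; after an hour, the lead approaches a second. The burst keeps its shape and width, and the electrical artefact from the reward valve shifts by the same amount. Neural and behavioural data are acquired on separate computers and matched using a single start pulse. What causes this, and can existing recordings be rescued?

This is almost certainly clock drift between the two computers, and the recordings should be recoverable. The valve artefact gives it away, because an electrical event has no biological reason to move. A single pulse aligns the start, but any difference in clock rate accumulates afterwards.

About 850 ms per hour is roughly 240 parts per million. That is high for ordinary crystal drift, so also check for a rounded or incorrect sampling rate in your code, software-timed behavioural sampling, or dropped samples.

The artefact also gives you a sync pulse on every rewarded trial. For each session:

- Detect artefact onsets in the raw neural data and pair them with the logged valve commands. Work forwards from the start, using the pattern of intervals between rewards to avoid mismatches.
- Plot the time difference within each pair across the session. A straight line means a constant rate mismatch, steps suggest lost data, and a curve means the rate varied.
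- If it is straight, fit neural time as a slope times behavioural time plus an offset, and convert all behavioural timestamps. Otherwise, fit separate segments or interpolate between rewards, excluding trials that span a step.
- Check the fit on valve events you held out. Residuals should have no trend and be within a few milliseconds, or about one behavioural sample.

Then remeasure the neural lead, which I'd expect to stay near 150 ms throughout. Avoid aligning on the burst itself, since that would build in the answer. Where the artefact is faint, average across channels before referencing or filtering. If it is absent, you can borrow the slope from other sessions on that rig, provided it is consistent, but leave those recordings out of precise latency claims.

For future sessions, send pulses at irregular intervals of about a second to both systems, and copy the joystick signal into a spare analogue input on the neural recorder, so movement and spikes share a clock.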